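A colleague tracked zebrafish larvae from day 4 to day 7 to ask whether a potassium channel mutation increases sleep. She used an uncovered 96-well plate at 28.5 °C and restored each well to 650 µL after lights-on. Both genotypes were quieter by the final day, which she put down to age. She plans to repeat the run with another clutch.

Before repeating it, she should replace the refills with a seal. Evaporation followed by topping up makes salinity swing daily, which could contribute to the fading activity, although that explanation is unproven. She should fill the wells, dry their rims, and press on optical qPCR film, leaving it until the end. Larvae of this age show no evident harm despite concerns about oxygen. Wells with trapped bubbles can track badly and must be excluded, so she needs spare larvae. A refilled plate of siblings would show whether sealing helps.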